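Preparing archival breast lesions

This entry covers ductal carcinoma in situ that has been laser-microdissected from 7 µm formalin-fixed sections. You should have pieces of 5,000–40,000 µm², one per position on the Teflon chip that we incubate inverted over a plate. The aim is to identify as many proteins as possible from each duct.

1. Make 25 mM triethylammonium bicarbonate without dodecyl maltoside (DDM). Hanging droplets probably lose little protein to Teflon, and even small DDM additions tend to reduce identifications.
2. Pipette 13 µL onto each piece, because tiny drops dry quickly.
3. Keep detergent out of the enzyme mix too, because adding it after heating also costs proteins.
4. Verify this on your tissue, because other labs report mixed outcomes. Prepare at least five matched regions with DDM and five without, search the sets separately, and compare protein and peptide counts.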